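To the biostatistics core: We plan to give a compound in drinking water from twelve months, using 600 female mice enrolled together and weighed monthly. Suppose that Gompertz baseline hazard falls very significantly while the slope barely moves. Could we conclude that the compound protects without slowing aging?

Your error bars would all come from one sample under one set of conditions. Anything shared throughout an analysis drops out of its apparent uncertainty. In brain imaging, the network layer that best matches a region can be stable across listeners, yet change with the scoring metric.

Here the shared element is the cohort, so you could dismiss an effect on aging with unwarranted confidence.

The allocation of benefit between baseline and slope can differ sharply between cohorts with similar hazard ratios, whatever the P values. We would report extended survival, with the Cox hazard ratio, and mark the split as awaiting replication. For your stronger claim, send us an independent cohort to fit separately. The baseline reduction must recur at a similar size, with narrow slope intervals around zero in both.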